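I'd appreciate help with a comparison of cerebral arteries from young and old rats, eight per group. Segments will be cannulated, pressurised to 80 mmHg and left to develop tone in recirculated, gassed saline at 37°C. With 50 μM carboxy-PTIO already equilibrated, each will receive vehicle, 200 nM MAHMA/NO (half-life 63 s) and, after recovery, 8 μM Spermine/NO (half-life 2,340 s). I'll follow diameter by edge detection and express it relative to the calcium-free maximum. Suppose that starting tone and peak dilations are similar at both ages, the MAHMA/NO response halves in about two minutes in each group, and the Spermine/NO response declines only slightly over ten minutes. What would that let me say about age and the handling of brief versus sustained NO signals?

The obvious reading is that arteries of both ages follow the time course of NO delivery, dilating briefly to a pulse and staying dilated under a steady supply. Your doses make this a fair comparison. Concentration multiplied by decay constant gives roughly 2.2 nM of donor decomposing per second for MAHMA/NO and 2.4 for Spermine/NO, so they start at similar release rates and differ mainly in duration. Carboxy-PTIO keeps free NO short-lived, so its concentration should track release closely.

That reading would be undone if flowing saline carried the donor away, because the fading dilation would then measure chamber exchange, which could mask an age difference. However, your saline recirculates, so donor leaving the chamber returns, and once mixed its concentration falls by decomposition. Loss of free NO to gassing just adds a little to the scavenging, equally at both ages. The Spermine/NO response also provides a direct check: washout fast enough to halve one dilation in two minutes would remove about 97% of either donor in ten, yet this dilation persists.

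The timings fit the chemistry well. Spermine/NO release should fall only about 16% over ten minutes, matching a slight decline. MAHMA/NO release falls to about a quarter in two minutes, and a halving of dilation by then is reasonable, since diameter is not proportional to NO and tone takes time to return.

The straightforward interpretation therefore holds. With comparable starting tone, you could say that age made no detectable difference to the size of either dilation, recovery from a brief NO signal, or maintenance of a sustained one over ten minutes. Give the old-minus-young differences with confidence intervals, using the eight rats per group as replicates. At these doses, the old arteries respond to supplied NO much as the young ones do, with duration governed mainly by the donor's release.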